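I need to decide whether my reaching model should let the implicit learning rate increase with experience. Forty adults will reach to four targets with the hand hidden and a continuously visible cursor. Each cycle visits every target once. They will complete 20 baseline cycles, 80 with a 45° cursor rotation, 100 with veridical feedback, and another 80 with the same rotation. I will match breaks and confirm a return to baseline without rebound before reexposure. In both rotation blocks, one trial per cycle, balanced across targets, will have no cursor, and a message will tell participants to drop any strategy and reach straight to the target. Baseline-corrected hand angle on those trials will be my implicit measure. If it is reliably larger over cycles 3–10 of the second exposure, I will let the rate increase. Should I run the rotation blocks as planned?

Leftover adaptation could make relearning look faster, but 100 washout cycles and a confirmed return to baseline without rebound leave little room for that. Matched breaks and identical probe schedules should also keep forgetting similar in the two blocks.

Washout will not erase people's memory of the solution, though. On first meeting a 45° rotation, they usually take time to discover where to aim. On meeting it again, many will re-aim within a few trials, so during cycles 3–10 they will probably be aiming farther from the target than before. My message asks them to drop that strategy on probes. But even if everyone obeys, am I sampling the same fraction of their implicit learning?

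Probably not, because implicit adaptation is strongest near the direction in which people aimed during training and falls off with distance from it. Suppose, for illustration, that it falls off as a Gaussian with a standard deviation of 30°. With an aim 15° from the target in the first exposure, my probe captures about 88 percent of the peak. With an aim 35° away in the second, it captures about 51 percent. Learning that grew from 8° to 12° would then appear to shrink from 7° to 6°. Spillover from neighboring targets might soften this, but I cannot count on it with only four. Earlier re-aiming also removes target misses sooner, which can weaken adaptation itself.

I could therefore keep the rate fixed when it really rises. Nor would a positive result be clean, since incompletely dropping a larger strategy would inflate the second block's probes. I am fairly confident that aiming will differ, though unsure how large the net bias would be. Collecting aim reports would still leave my correction dependent on an assumed generalization curve.

So I will change both rotation blocks to a 45° error clamp, with the cursor's direction fixed regardless of hand direction, and tell participants to ignore it and always reach straight to the target. I will keep the probes and washout, and let the rate increase only if early adaptation is reliably larger the second time.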